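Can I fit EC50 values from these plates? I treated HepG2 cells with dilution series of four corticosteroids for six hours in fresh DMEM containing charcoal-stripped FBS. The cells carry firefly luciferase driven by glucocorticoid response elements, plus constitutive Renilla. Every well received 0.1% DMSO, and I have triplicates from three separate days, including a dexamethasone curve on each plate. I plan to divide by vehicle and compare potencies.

Yes, your plan is sound. The time to worry about dosing in fresh DMEM is when the readout is aryl hydrocarbon receptor (AhR) activity. The medium itself can stimulate an AhR reporter by a couple of hundredfold or more, despite dark storage, and FBS suppresses that inconsistently. Short AhR exposures are therefore better done in PBS or pure adult human serum, although the two can order agonists differently.

Your luciferase is driven by glucocorticoid response elements, so it reports on a different receptor. That AhR background gives you no reason to change fluids, and stripped serum is the usual way to minimize background steroids.

Divide firefly by Renilla in each well, then divide by the mean vehicle ratio from the same plate. Fit a four-parameter logistic curve against log concentration for each steroid on each day, checking that the doses cover both plateaus. Average the three log EC50 values and report their spread. For relative potency, divide the dexamethasone EC50 by that of the test steroid from the same plate.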